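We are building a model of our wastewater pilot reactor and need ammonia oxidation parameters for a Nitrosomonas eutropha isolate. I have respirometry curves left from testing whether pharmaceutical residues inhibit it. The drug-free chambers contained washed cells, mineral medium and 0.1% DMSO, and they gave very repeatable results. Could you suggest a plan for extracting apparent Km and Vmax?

Ordinarily one would fit the drug-free chambers, but their DMSO could make your model underestimate capacity. At 0.1%, it can cut both parameters by roughly a tenth to a third while sparing growth, seemingly more in Nitrosospira multiformis than in Nitrosomonas europaea. Reports are inconsistent and may not transfer to your isolate, so test it directly.

1. Split about four independent washed cultures into chambers with and without 0.1% DMSO.
2. Record paired curves through saturation at identical pH and temperature.
3. Fit each to v = Vmax × S/(Km + S), noting whether S is total ammonium or free ammonia.
4. Form DMSO-to-solvent-free ratios for each parameter, because Vmax/Km may look unchanged.
5. Calculate 95% intervals on the log ratios as mean ± t × SD/√n, then exponentiate.

Give the model the solvent-free means and their confidence intervals, and document any solvent bias separately. Admit the archived curves only if both ratio intervals fit within the error your model can tolerate. Repeatability alone cannot vouch for them.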